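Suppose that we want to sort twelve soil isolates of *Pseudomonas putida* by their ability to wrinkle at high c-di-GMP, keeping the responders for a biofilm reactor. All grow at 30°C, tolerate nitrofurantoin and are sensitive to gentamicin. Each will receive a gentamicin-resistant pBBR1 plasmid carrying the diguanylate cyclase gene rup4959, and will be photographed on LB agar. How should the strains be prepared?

Isolates will be rejected for failing to respond to an introduced gene, yet selection establishes only that a resistance marker has arrived. Whenever a marker can survive damage to its cargo, a broken construct can pass for an unresponsive host.

Here, a plasmid that has lost cyclase activity could still confer resistance and even pass colony PCR. Its host would stay smooth, and a useful isolate would be discarded.

The choice of method rests on a particular observation: electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, whereas conjugation did not. The evidence comes from one laboratory, with frequency and mechanism unknown, but triparental mating costs little and should be used.

Mix 0.75 mL each of overnight cultures of the isolate, an *E. coli* donor and a pRK600 helper. Pellet, rinse, resuspend in 50 µL LB, and incubate on a filter on plain LB agar overnight at 30°C. Select with nitrofurantoin (100 µg/mL) and gentamicin (50 µg/mL), checking that no parent grows alone. Streak at least 50 exconjugants per isolate and score them after 48 hours, beside empty-vector controls and a strain known to wrinkle. Before rejecting a smooth isolate, compare its plasmid with the original by digestion, cure it, mate the plasmid in again and score another 50.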